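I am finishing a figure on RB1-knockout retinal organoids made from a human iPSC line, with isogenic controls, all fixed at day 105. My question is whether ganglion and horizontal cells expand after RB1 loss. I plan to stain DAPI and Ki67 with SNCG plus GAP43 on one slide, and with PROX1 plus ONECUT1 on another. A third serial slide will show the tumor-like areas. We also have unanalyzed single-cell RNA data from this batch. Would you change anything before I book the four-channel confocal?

Yes, replace GAP43 and ONECUT1 with a cone-lineage marker. Dividing cone precursors in these organoids can stain for SNCG and PROX1 and can transcribe both of your confirming markers. Your third slide locates tumor but cannot identify any cell on the other two. As planned, your figure could show neurons multiplying even while their share falls.

1. Build each counting panel from DAPI, Ki67, the cone marker and either SNCG or PROX1. Pilot RBPMS and LHX1 as alternatives, since they may be more specific.

2. Start with RXRγ, but see whether it excludes ganglion cells in your isogenic controls. If it does, try CRX or OTX2 and verify labeling of the tumor-like areas.

3. Work through z-stacks so that cytoplasmic SNCG is credited to the correct nucleus. Keep lineage-positive, cone-negative cells as candidate neurons, list double-positive cells as cone-like, and record Ki67 for both.

4. Express contamination as double-positive cells over all lineage-positive cells, separately by antibody and genotype, and choose antibodies that keep it low. Plot Ki67-positive candidates over all candidates as the cycling fraction. Add candidates per organoid, because expanding tumor lowers other cells' percentages.

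5. Log each cell's layer. True ganglion cells are mostly basal, while the lookalikes gather in the apical photoreceptor layer.

6. Run a further panel with VSX2 before claiming that any candidates divide. Proliferating progenitors also build up and can be PROX1-positive.

7. Analyze your sequencing with doublets removed and clusters defined by many genes. If it contradicts the staining, plot SNCG and PROX1 within the proliferating cone cluster.

This plan follows from the co-expression but has not been benchmarked, so include your contamination values in the figure. If you find fewer neurons, day 105 alone will not tell you whether they failed to differentiate or died earlier.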